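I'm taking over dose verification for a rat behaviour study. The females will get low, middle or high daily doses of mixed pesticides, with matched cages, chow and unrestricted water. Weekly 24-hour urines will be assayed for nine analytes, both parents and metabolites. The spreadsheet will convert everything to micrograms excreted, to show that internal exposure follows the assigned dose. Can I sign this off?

That conversion assumes that I know where the scatter comes from. If I compensate for something that's already fairly steady, using a reading that's itself imperfect, I mostly add the imperfection.

The spreadsheet compensates for dilution, yet matched husbandry and whole-day samples have probably dealt with much of that. Any urine left on a cage floor would now count as lower exposure. My groups could blur together, and I might doubt perfectly good dosing.

So I won't sign yet. Amounts can follow dose less closely for most of a panel like mine, and the sparse evidence offers even polar metabolites only slight gains, or losses. I'll make concentration the default and plot volume against dose. For each analyte, I'll compare separation of adjacent groups both ways and bootstrap the R² difference within groups, converting only where amount clearly wins.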